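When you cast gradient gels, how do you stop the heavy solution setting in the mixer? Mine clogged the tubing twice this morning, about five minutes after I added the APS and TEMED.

Use less catalyst and keep the solutions cold. Recipes for uniform gels set too quickly for gradients, especially at the heavy end. For each 10 mL of heavy solution, start with 25 µL of 10% APS and 2.5 µL of TEMED. Give the light solution about 40 µL and 4 µL, so the gel sets from the top down and convection doesn't disturb the gradient.

- Chill both solutions on ice for 10-15 minutes, and skip degassing the heavy one, since dissolved oxygen slows polymerisation.
- Have the cassette, tubing and overlay ready, and add APS only when you're about to pour.
- Time a run with water and aim to finish a minigel in 3-5 minutes. Allow for the heavy solution being more viscous, and raise the mixer or use shorter, wider tubing if needed.
- Check that the stirrer plate is cool, especially if it doubles as a hotplate.
- Flush the mixer and tubing with water as soon as you finish.

Before recasting, replace the clogged tubing and clear the channel between the chambers, since leftover gel will slow the flow. Then catalyse a small test portion of heavy solution and time it. You want at least 15 minutes before it thickens. If it's still too quick, halve both catalysts, and if it hasn't set after an hour at room temperature, increase them by half.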